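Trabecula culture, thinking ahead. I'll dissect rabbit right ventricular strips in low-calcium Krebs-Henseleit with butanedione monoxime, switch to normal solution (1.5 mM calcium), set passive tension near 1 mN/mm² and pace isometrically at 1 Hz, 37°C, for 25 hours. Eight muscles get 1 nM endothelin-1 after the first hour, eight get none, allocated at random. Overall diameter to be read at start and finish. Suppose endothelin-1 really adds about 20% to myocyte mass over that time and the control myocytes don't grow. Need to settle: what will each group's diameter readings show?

I'll start with geometry. At fixed length, extra volume goes into cross-section, so 20% more volume gives the square root of 1.2, or about 9.5% more diameter. Myocytes make up perhaps three quarters of the strip, so if the rest stays constant I get nearer 7%.

But diameter also counts water, and I have to ask whether swelling could imitate or hide that growth. It would take roughly 15 to 20% extra tissue volume to match it. Hearts perfused with protein-free saline can swell that much, but largely because pressure drives fluid out of their capillaries, and a superfused strip has no such pressure. Water shifts from dissection and the solution change should mostly settle early, and both groups share them.

Would the remainder really cancel? Endothelin-1 increases force and stimulates sodium-hydrogen exchange, so treated muscles might hold slightly more water, or develop a hypoxic core if they are thick. In thin, well-oxygenated trabeculae at 1 Hz, I would expect that difference to be a few percent of volume at most, or around 1% of diameter. That is well short of the growth signal.

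I also need the start and finish readings to be mechanically comparable. Stretching a muscle by 5% thins it by about 2.5%, so I would take the baseline after the first hour, just before dosing, and read both times in diastole at the same length and position.

I expect the controls to stay close to their starting diameter, perhaps drifting by a percent or two, and the endothelin-1 muscles to thicken by roughly 7 to 10%. For a 200 μm strip, that is about 15 to 20 μm. The difference between the groups' changes should mainly reflect the myocyte growth.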